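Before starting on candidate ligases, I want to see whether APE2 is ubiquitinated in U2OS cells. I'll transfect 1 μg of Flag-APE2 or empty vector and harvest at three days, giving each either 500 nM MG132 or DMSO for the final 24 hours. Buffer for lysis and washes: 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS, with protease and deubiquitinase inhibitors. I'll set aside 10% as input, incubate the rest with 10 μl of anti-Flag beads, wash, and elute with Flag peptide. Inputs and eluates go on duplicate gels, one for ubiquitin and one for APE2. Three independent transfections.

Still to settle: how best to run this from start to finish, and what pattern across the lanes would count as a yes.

If this gave you a false yes despite clean controls, where would the ubiquitin have come from? MG132 builds up conjugates that could stick to the beads or antibody, but those would also appear in your MG132-treated empty-vector eluate. Detergent washes and peptide elution should keep that background low, and the short Flag tag is unlikely to attract much itself.

What empty vector cannot reveal is a ubiquitinated partner riding on APE2, such as PCNA. Your buffer strips many interactions without fully denaturing proteins, so some carryover is possible. However, a partner would have to survive the washes in quantity to explain a strong smear, and it could not shift APE2 itself upward on an SDS gel. Your duplicate APE2 blot therefore provides the distinction you need.

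I would run it as planned. Add MG132 or DMSO at 48 hours and harvest at 72, checking that most cells remain attached. Lyse cold, buffered near pH 7.5, with fresh inhibitors including 10–20 mM N-ethylmaleimide. Shear the DNA, clarify, equalize protein and save your inputs. Bind for two to four hours at 4°C, wash four or five times, and elute with roughly 150 μg/ml Flag peptide. Use gradient gels, retain the tops during transfer, and take short and long exposures.

Inputs should show APE2 expression and more total ubiquitin conjugates with MG132. A yes is a ubiquitin ladder or smear above the roughly 60 kDa APE2 band in Flag-APE2 eluates, with both empty-vector eluates nearly blank and slower APE2 species on the long exposure. Enhancement by MG132, relative to recovered APE2, supports proteasomal turnover but isn't required. If you see only the ubiquitin smear, confirm it by boiling lysate in 1% SDS and diluting tenfold before the pulldown. With both signals, move on to your ligases.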